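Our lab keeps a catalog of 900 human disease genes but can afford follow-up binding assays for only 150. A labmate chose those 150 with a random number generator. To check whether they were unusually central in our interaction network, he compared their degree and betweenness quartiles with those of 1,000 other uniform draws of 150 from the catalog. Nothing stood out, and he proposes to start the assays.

Go ahead with the assays and keep his comparison as it is. Uniform draws are the correct reference for this subset.

The time to worry is when genes enter a list because of their biology, as when disease genes are compared with the rest of the genome. Such a list favors certain functions, and those functions have distinctive network positions. Attributing its topology to disease then requires non-disease controls, adjusted by repeated swaps to carry the same mix of annotations.

Here, a random number generator decided membership, and the reference sets came from the same catalog by the same procedure. Whatever functions the catalog favors, it favors them equally in the subset and in the reference draws. Any remaining imbalance is chance, which is exactly what his repeated sampling measures. Matching on function would remove some of the variation he meant to include.

He should record the random seed and the fraction of draws at least as extreme at each quartile. He can describe the subset as typical of the catalog on both measures.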